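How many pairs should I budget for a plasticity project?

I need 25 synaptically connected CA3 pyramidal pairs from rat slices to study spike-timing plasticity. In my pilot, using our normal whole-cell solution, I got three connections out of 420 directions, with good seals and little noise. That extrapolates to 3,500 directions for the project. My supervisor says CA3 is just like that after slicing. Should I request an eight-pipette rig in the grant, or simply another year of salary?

Before budgeting for either, check whether your pipettes are hiding connections. Normal internal contains ATP and GTP, which may leak out during the pressurised approach and suppress transmission while seals and noise look fine. If your available rate is 4% rather than under 1%, you need roughly 625 directions.

Make a batch omitting both nucleotides and alternate it with the usual one, slice by slice. Keep age, temperature, subregion and intersomatic distance matched, use gentle pressure and avoid reapproaching. Plan on about 500 directions per batch. Work out hits divided by directions for each, and their ratio, with confidence intervals allowing for clustering within rats. Base the grant on that result, because support for this effect is still slim and spill is only the proposed cause.

Monitor rundown carefully. Removing nucleotides could also compromise plasticity, so verify that your induction protocol still works.

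Fill and reconstruct some pairs too. If axons regularly contact the dendrites of partners that gave no response, slicing is unlikely to be the whole story.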